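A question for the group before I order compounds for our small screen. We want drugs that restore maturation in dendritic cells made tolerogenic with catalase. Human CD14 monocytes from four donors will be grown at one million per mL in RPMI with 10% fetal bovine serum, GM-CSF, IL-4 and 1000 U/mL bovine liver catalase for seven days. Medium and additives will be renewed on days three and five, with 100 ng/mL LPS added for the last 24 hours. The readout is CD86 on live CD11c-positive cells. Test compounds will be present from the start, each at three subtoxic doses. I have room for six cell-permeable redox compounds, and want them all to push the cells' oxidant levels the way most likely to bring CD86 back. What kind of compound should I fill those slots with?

Catalase destroys hydrogen peroxide, and peroxide supports dendritic cell activation, so my first thought is pro-oxidants. But all six slots would then depend on these cells being short of oxidants, and nothing in the design measures that.

Could the enzyme fail to affect the cell interior? Peroxide crosses membranes, so an external sink can drain it, and renewal on days three and five makes loss of activity unlikely. Could toxicity mislead me? Subtoxic doses and a live gate largely cover that.

What I can't dismiss is the jump from the enzyme's immediate chemistry to the state of a cell seven days later. The cells may adapt, and they also receive whatever accompanies the enzyme. At a typical 2,000 to 5,000 U/mg, this dose means 0.2 to 0.5 mg/mL of a liver preparation. Even slight endotoxin contamination could matter, because monocytes exposed early respond poorly to LPS later. That would give low CD86 in all four donors, with oxidant levels that might be normal or raised. Pro-oxidants could then fail, or lift CD86 through a stress response that I would mistake for reversal of the defect.

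One small culture would separate these possibilities. I'd compare no catalase, active catalase and the same lot inactivated with aminotriazole and peroxide, dialysing both preparations and confirming the loss of activity. Boiling would be ambiguous because it can also weaken endotoxin. Alongside CD86, I'd read an intracellular oxidant probe before and after LPS. Lower oxidants and CD86 with active enzyme alone would support pro-oxidants, while raised oxidants would favour antioxidants. Equal suppression by inactive enzyme would mean replacing the preparation before screening.

I'm only moderately confident of the direction, and a week is cheap compared with six misdirected slots. I'd choose mild, mechanistically varied pro-oxidants, such as a redox cycler, a glutathione synthesis inhibitor and a thioredoxin reductase inhibitor, but place the order only once that comparison shows that active catalase leaves these cells less oxidised.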